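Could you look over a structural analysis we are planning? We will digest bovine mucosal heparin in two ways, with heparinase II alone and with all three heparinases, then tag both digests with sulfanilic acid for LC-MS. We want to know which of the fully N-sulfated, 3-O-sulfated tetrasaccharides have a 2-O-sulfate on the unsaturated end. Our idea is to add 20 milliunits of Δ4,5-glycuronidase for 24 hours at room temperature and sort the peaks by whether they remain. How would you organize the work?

What catches my eye is that your targets are tagged, fully N-sulfated, 3-O-sulfated tetrasaccharides from bovine mucosal heparin. Most such species with a free terminal 2-OH withstand the treatment you propose, just as the 2-O-sulfated ones do. Sorting by survival would mislabel about half the resistant tetrasaccharide peaks in your three-enzyme digest and about a quarter in the heparinase II digest. A missing 6-O-sulfate on the adjacent glucosamine or interference from the tag may contribute, though neither explanation is proven.

Base your assignments on Δ4,5 2-O-sulfatase, which removes the group you are asking about.

1. Divide each tagged digest into three aliquots, and leave one untreated as the reference.
2. For the decisive reaction, dilute a 100 µL aliquot three- to fivefold with 5 mM sodium phosphate, pH 7.0. Add 20 milliunits of the sulfatase and leave it for 24 hours at room temperature.
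3. Treat the remaining aliquot with glycuronidase as you intended. Cleavage is still good evidence of a free 2-OH.
4. Analyze all three with the same LC-MS method, allowing for dilution when you compare areas.
5. Verify both enzymes with components of the digest itself. Glycuronidase should remove ΔIIs-IIsglu, and sulfatase should convert ΔIs-IIsglu. If either fails, repeat that reaction before interpreting unchanged peaks. Even complete removal of ΔIIs-IIsglu does not mean that every species with a free 2-OH was cleaved.
6. Pair each peak that shrinks after sulfatase with a growing product 80 Da lighter. Examine existing peaks closely, because the product often adds to one, and that peak may itself resist glycuronidase.

Then sort the tetrasaccharides into three groups. Report those cleaved by glycuronidase as having a free 2-OH, those untouched by both active enzymes as having a probable free 2-OH, and those converted by sulfatase as 2-O-sulfated.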